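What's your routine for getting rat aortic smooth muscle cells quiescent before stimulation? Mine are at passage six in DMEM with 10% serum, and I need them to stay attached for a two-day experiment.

I'd grow them to 70 to 80% confluence, rinse twice with warm serum-free DMEM, and switch to DMEM with 0.2% FBS for 48 hours, changing it at 24 hours. That trace of serum helps them stay attached while keeping proliferation low. For a proliferation readout, start nearer 50% so they have room to divide.

With two more days to follow, coat the plates with collagen I at about 5 µg/cm², especially if you're using glass, and allow at least 24 hours in full serum before starving. Avoid full confluence, since these cells can contract and peel off as a sheet. Pipette down the wall and never let the wells dry.

Make the last medium change at least four hours before stimulation, then add the agonist as a small concentrated volume, because fresh medium alone can activate ERK. Keep a vehicle control in low serum for the whole experiment.

If they lift, raise the serum to 0.5% or starve for only 24 hours. If basal signaling is too high, use serum-free DMEM/F12 with 0.1% BSA, transferrin and selenium, omitting insulin if you're measuring Akt.

Passage six is fine. On the first run, check that EdU incorporation falls well below that of growing cells and rebounds about 24 hours after adding 10% serum or 20 ng/mL PDGF-BB.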